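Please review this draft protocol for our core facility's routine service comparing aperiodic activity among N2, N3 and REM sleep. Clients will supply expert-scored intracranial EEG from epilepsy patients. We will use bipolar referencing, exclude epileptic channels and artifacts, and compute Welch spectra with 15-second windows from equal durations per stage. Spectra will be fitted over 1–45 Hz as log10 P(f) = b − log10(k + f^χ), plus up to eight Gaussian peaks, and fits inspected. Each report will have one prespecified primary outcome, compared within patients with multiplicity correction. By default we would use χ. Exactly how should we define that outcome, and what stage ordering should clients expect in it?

Your referencing, exclusions and matched durations are sound, and 15-second windows amply resolve 1 Hz. The difficulty is what χ means in your model.

The familiar expectation that spectra steepen from REM through N2 to N3 comes largely from broadband straight-line fits, often to scalp EEG. There, one exponent absorbs every change in shape, including the movement of a bend. Your model fits that bend separately, so χ describes only the falloff above it. Two stages can have identical χ and very different broadband slopes because one stays flat to 10 Hz and the other only to 2 Hz. Your χ is closer to a high-frequency slope, for which REM can be the steepest stage, so clients could see a weak or reversed ordering in perfectly good data.

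Much of the contrast they want should instead appear in the position of the bend, since deepening non-REM sleep shifts activity toward slower timescales. Raw k won't capture that cleanly, because its units depend on χ, but the knee frequency, k^(1/χ), is comparable across fits in hertz.

That estimate needs the bend to lie within the fitted range. In N3 it may fall below 1 Hz, where a good-looking fit cannot locate it, although knowing that it is below range still lets you rank it against a measurable knee. A broad delta Gaussian could also displace it, which your planned inspection should catch.

I would therefore make knee frequency the primary outcome, calculated per channel and summarized as each patient's median over the same channels in every stage. Treat knees below 1 Hz, including fits with nonpositive k, as tied below-range values, since dropping them would selectively remove N3, and compare stages with corrected paired sign tests. Report χ as secondary, with no promised ordering. Clients should expect the knee to be highest in REM, intermediate in N2 and lowest in N3. That ordering is my inference from the physiology, and the N2–N3 difference is the most likely to disappear if both approach the floor.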